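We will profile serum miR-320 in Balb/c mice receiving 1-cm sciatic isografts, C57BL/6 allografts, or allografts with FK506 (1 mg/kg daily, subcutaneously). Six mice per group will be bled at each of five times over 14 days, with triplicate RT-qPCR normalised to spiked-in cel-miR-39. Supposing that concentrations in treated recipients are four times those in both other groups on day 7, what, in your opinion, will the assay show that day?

The obvious expectation is that day 7 serum from FK506-treated allograft recipients will give about four times the normalised miR-320 signal of either other group. With amplification near full efficiency, that means a Ct about two cycles lower after correction to cel-miR-39, with isografts and untreated allografts close to one another.

The design should resolve a difference of that size. The spike-in corrects for variation in extraction and reverse transcription, and triplicates reduce pipetting noise, although the sample size remains six mice per group. If the standard deviation between animals is roughly 0.5–1 cycle, the standard error of a difference between groups will be about 0.3–0.6 cycle. A two-cycle shift should stand out, even if a few individual values overlap.

One might wonder whether FK506 itself raises miR-320. Only the treated allograft group receives the drug, so an effect of daily dosing cannot be separated from an effect of the protected graft. To undo the prediction, however, the drug would have to distort the measurement, for example by changing recovery of miR-320 relative to the spike-in. There is little reason to expect that from the traces of FK506 in serum, particularly after RNA purification. If it instead causes tissues to release more miR-320, that is a real rise in concentration, already included in the supposed fourfold difference, and the assay will report it whatever its source. The distinction would matter for a later claim that miR-320 reports the state of the graft, which would require an FK506-treated group without an allograft.

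For the day 7 measurement, the straightforward expectation holds. The assay should show roughly fourfold higher miR-320 in treated recipients, about two normalised cycles earlier than both the isograft and untreated allograft groups.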